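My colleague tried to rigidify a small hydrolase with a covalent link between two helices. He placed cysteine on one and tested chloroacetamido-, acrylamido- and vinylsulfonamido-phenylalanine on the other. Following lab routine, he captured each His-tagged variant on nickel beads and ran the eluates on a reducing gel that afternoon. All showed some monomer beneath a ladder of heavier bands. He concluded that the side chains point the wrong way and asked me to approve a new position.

What stands out is that every sample carried a His tag and passed over nickel. That combination can give oligomers with all three electrophiles, even at a suitable position, so their agreement does not establish bad geometry. Tag histidines may react, or the beads may crowd chains together, but neither explanation is proven.

I would postpone the redesign. He should introduce a TAA codon upstream of the tag so that it is never translated. He should then use ion exchange under conditions matched to the hydrolase's isoelectric point and stability, checking for the truncated products that nickel previously excluded. Before analysis, the concentrated protein needs an overnight incubation at about pH 8.5 to help unfinished links form.

I would begin with chloroacetamide, which tends to close well and reveals success by losing 36 Da. Mostly monomeric protein with that loss would justify keeping the position, subject to melting and activity measurements.

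This advice comes from limited experience with myoglobin. Loading his earlier eluate next to the untagged preparation will show whether changing routes helps here.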